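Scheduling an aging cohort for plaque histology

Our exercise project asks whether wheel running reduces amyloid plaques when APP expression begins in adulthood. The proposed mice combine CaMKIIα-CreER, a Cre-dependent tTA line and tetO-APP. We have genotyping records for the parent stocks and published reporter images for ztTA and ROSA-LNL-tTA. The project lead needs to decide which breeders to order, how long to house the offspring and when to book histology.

Plaque timing depends on the APP level, and an untested cross may add no APP at all. Settle that before reserving aging cages.

1. Order ROSA-LNL-tTA as the default converter. With neuronal CreER and tetO-APP, expect two to three times endogenous APP. Although ztTA has the stronger promoter and looks better with a reporter, it can give no detectable transgene here. Scaling up from reporter efficiency overlooks the fact that one failed step stops everything.
2. Breed a pilot of the complete cross. Use about four mice each of nontransgenic, responder only, converter plus responder, untreated heterozygous triples and induced heterozygous triples. These groups separate induction from background and leak.
3. Induce at about eight weeks and harvest two weeks afterward. The expected level assumes 180 mg/kg intraperitoneal tamoxifen for five consecutive days. Confirm tolerability with veterinary staff, because losses can be around one in ten young mice and half of year-old mice.
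4. Probe with 6E10 beside a known positive lysate. This distinguishes absent human APP from a failed blot. Read leak from the untreated triples, since reporters can misrepresent it.
5. Quantify with Y188, using standards at 0.5–4 times endogenous to cover failure and success. Divide APP/GAPDH by the nontransgenic mean ratio. A result of 1 means no added protein.
6. Stop expansion if there is no transgene. Check excision and tTA transcripts to find the break, or switch converters. The evidence against ztTA comes from a single laboratory and could reflect its colony, so let your own blot decide.
7. Book histology from the measured level. Plaques within a year usually need five- to tenfold APP, depending on the mutations, so even a working cross may be too slow. Consider homozygotes of the directly Cre-dependent ROSA26 Swedish/Iberian allele, which need no converter and should develop plaques roughly nine months after onset.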